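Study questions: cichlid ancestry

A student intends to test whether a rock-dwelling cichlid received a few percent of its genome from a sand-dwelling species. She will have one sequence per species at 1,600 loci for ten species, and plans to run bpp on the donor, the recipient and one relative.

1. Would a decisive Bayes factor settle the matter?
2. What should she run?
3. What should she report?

**Answer 1.** Fitting one triplet is the usual approach, but it hides whether the verdict depends on the species and other events included. Strong triplet support can become strong rejection with the whole clade, even when other triplets and summary tests agree. This is established for one weak event in Drosophila coding data, and she should not assume that fish are safe.

**Answer 2.** She should halve the loci at random and hold the priors constant. On one half, she fits three, about five and all ten species, always retaining the lineages involved. She fits the larger sets both with and without other major gene-flow events. This procedure has not been compared with alternatives, and it exposes disagreement without explaining it or showing which run is right.

**Answer 3.** A Bayes factor above 100 supports the event, 0.01 or below rejects it, and anything between is inconclusive. Conflicting or inconclusive runs mean reporting it as unresolved. If all agree decisively, she confirms on the other half and reports that verdict.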